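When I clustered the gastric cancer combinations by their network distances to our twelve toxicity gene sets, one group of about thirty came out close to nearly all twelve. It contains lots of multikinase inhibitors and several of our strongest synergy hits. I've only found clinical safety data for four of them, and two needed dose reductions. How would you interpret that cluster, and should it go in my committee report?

I'd include the cluster in the report as an exploratory finding, without calling it high risk. Synergistic cancer pairs without warnings tend to lie closer to both toxicity and disease genes than antagonistic pairs with warnings do. Your cluster most likely reflects drugs with many well-connected targets. Multikinase inhibitors hit signaling hubs that are close to almost any gene set, so proximity to nearly all twelve suggests a nonspecific effect. That same breadth could explain the strong synergy.

Your toxicity sets may also share so many genes that they amount to a few repeated measurements. Real, broad toxicity remains plausible, but two dose reductions among four combinations can't establish it, especially as reductions are common with these drugs alone.

I'd run these checks in order, which should take a few days:

1. Measure distances to gastric cancer genes and to random gene sets matched for size and degree. If the cluster is just as close to the random sets, connectivity explains it.
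2. Convert the distances to z-scores using 1,000 randomizations that also match target number and degree, then recluster. Signals that survive deserve follow-up, though they may still track efficacy.
3. Calculate the overlap between the twelve sets, then merge redundant ones or remove widely shared genes to see whether organ-specific patterns emerge.
4. Drop each recurring drug in turn, since thirty combinations may reflect only three or four compounds. Also try keeping only targets inhibited at clinically achievable free concentrations.
5. Run a random walk with restart from each pair's targets, then test the top-ranked genes for disease and toxicity enrichment. This tends to separate the signals better, though not for cardiotoxicity or neurotoxicity.

For more safety evidence, search phase I trials of the same pairs in other cancers and compare dose reduction rates with monotherapy. Where there are none, overlapping toxicities on the single-agent labels are your best guide. Keep the strong synergy hits in play, and test the best few in relevant normal cells alongside each drug alone.

If the report is due before the checks are done, you could write: "About thirty combinations, many containing multikinase inhibitors, were close to nearly all twelve toxicity gene sets. Closeness alone does not indicate risk and may reflect target number and connectivity, which we will test using matched controls. Clinical safety data were found for only four, two of which required dose reductions, so the group's tolerability remains unresolved."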